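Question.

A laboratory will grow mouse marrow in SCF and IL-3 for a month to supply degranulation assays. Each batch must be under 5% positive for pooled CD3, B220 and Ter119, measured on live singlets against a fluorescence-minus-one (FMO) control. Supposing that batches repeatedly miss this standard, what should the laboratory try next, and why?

Model answer. The standard compares a targeted reagent with no reagent. Effects common to all reagents of that kind will therefore look like evidence of the target. In fly neurons, for example, even a silencing RNA with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Controls without such an RNA make the response look gene-specific.

The lineage antibodies are equivalent to the RNA, and fluorescence to the response. Contamination will be overstated, so good batches may be discarded.

The particular cause is that mast cells, the intended product, bind antibodies nonspecifically and spread dimly across the FMO boundary. The laboratory should retest with heparin added at the Fc-blocking step in all tubes. It should gate on an otherwise complete panel containing controls matched to the three antibodies for isotype, fluorochrome and concentration. An extra isotype tube without heparin should show more dim events, mainly positive for the mast cell marker FcεRIα. Only cells above the heparin-treated isotype boundary should count towards the 5%.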